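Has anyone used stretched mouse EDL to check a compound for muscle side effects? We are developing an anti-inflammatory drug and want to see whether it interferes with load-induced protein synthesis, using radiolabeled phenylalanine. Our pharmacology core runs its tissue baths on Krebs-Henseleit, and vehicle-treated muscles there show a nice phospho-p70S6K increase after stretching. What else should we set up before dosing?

Most people would top up the core's buffer with glucose and 1× MEM amino acids and accept the phospho-p70S6K band as their positive control. Unfortunately, that band can strengthen in such a buffer while synthesis shows no detectable change. If your vehicle group has no synthesis response, a drug that blocks the response will look harmless.

Run the assay in high-glucose DMEM (25 mM) instead, and make increased incorporation your positive control. Begin with vehicle alone. Allow 30 minutes to settle, then stretch intermittently by 15% for 90 minutes, refreshing the bath half-hourly. Include 2.7 mM total phenylalanine and 10 µCi/mL of the tritiated form in the last change, and compare protein-bound label per milligram with that of unstretched muscles. Do not skip this check, because the DMEM advantage has a fairly small evidence base.

When that works, test vehicle and drug, each at rest and under stretch, with any blots also coming from DMEM incubations. Judge drug-treated stretched muscles against drug-treated resting ones, since a compound can lower the baseline while leaving the response intact.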